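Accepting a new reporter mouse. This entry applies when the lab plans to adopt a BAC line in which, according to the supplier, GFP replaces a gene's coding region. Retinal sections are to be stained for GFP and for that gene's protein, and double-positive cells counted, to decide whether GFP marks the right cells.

"Replaces" may conceal a retained, in-frame native fragment. In the Lhx4::EGFP line, an LHX4 antibody detects the resulting fusion, making overlap uninformative, so check yours.

1. Sequence from the 5′ untranslated region into GFP, comparing retained residues with the immunogen to find shared sequence.
2. Stain transgenic and nontransgenic retinas together without anti-GFP, because differences can expose fusion staining.
3. Meanwhile, compare native protein in nontransgenics and GFP in age-matched transgenics against an independent cell-type marker. This tests agreement between populations only.

Count overlap only once you know the antibody ignores the reporter.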